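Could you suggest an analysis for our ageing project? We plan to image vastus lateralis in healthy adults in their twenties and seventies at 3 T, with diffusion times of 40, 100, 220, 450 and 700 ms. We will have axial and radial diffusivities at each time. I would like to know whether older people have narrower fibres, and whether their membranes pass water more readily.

Radial diffusivity falls with time because water meets more membranes as it travels. The random permeable barrier model describes that fall using free diffusivity D0, a time scale τ and a density parameter ζ, with diameter equal to 2√(D0·τ)/ζ. If you pin D0 to axial diffusivity (AD), the other two absorb any mismatch. An overestimate gives narrower, more permeable fibres, and an underestimate gives wider, less permeable ones. Textbook-looking sizes won't tell you that you chose correctly.

Start by fitting each person's region-averaged curve with all three parameters free. Find the cohort's ratio of D0 to AD, averaging AD over your four longest times. Expect around 0.9, but use your own figure, as that one rests on a single scanner.

Next, refit with D0 at AD, at your ratio and beneath it. Compare the age groups in all of these and in the free fits, since the groups need not share the same error.

Drop the membrane question, because permeability is unstable with τ free and largely echoes D0 with τ restricted. If older fibres are narrower throughout, report that and the gap at each D0. Otherwise, leave the age effect unresolved.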